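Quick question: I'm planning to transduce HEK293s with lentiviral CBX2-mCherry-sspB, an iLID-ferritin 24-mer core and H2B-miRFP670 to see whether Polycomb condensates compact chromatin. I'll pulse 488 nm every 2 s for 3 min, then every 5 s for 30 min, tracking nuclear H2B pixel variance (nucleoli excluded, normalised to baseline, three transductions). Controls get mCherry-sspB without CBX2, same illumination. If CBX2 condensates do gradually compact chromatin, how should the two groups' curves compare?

The CBX2 curve should climb progressively above its baseline of 1, perhaps levelling off later, while the control stays roughly flat or drifts down a little with bleaching.

Light recruits sspB to the ferritin cores within seconds, so CBX2 condensates should appear during the first few minutes, and pulses every 5 s will maintain them. If they then draw chromatin together, H2B becomes brighter at those sites and dimmer elsewhere. That raises pixel variance, with the rise lagging behind the mCherry puncta. Control cores also recruit sspB, but have nothing to grip chromatin with.

Could the histone tag itself produce the apparent compaction? It would have to do so progressively after illumination, and only in CBX2 cells. Tagged H2B is usually a minority of the total and is mostly stably held in nucleosomes over half an hour. Both groups also share the label and light, and each nucleus is compared with its own baseline, so the tag won't explain a widening gap. That gap, reproduced across your three transductions, is what gradual compaction predicts.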